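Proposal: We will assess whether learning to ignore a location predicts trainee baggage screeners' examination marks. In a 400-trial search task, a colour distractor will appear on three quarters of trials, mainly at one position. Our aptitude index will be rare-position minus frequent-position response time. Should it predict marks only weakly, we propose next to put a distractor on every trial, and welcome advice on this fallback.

Review: The index is a benefit whose size depends on the handicap being overcome. Measures of this kind rank people partly by the handicap. Fly biologists meet something similar when a treatment enlarges gut stem cells and seems to deform them, because larger cells have more irregular outlines anyway.

Here, trainees who are captured most by the distractor have most to suppress. You could end up selecting distractible applicants as gifted learners, and your fallback deletes the trials that would reveal it.

Please keep the distractor-absent trials. Estimate capture as rare-position minus absent time, from rare-position trials not used in the index, and report the correlation with marks before and after adjusting for it.

If prediction disappoints, examine reliability next. In this task, a split-half value near .45 can sink to about .15 without bivariate outliers, though the evidence is narrow. Re-estimate yours, and both correlations, without them. If reliability is near zero, report the weak result as uninformative about learning.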